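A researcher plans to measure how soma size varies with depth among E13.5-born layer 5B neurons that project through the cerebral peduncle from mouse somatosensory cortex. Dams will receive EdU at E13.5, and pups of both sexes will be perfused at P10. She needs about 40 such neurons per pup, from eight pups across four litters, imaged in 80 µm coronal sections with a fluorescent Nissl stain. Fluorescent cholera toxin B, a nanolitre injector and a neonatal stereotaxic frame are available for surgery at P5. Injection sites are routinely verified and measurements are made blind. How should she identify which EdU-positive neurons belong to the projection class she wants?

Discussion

The class is defined by where its axons go, so the choice lies between tracing those axons and using a proxy such as position, size or Ctip2 staining. Selecting by position or size would bias the very relationship being measured, and Ctip2 also marks some layer 6 corticothalamic neurons. Retrograde tracing avoids both difficulties, provided it works at this age and yields enough cells.

Timing is the first test. Layer 5 axons pass through the peduncle around birth and have reached the spinal cord before P5, so even the later members of the cohort should be there. The return journey is under a centimetre, and retrograde transport covers that within about a day. Five days allows ample filling while remaining within the useful life of cholera toxin B.

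Yield comes next. One hemisphere's somatosensory cortex contains many thousands of these neurons. If the injection labelled only 3,000, and only one in twenty carried clear EdU, there would still be 150 candidates against the 40 required. E13.5 falls within layer 5 production, so that fraction is not optimistic. Spread is also manageable, since 50 nanolitres corresponds to a sphere about half a millimetre across before diffusion. That suits the peduncle, and the routine site verification will expose thalamic spill that could label layer 6.

The remaining question is whether the labels distort the measurement. Tracer filling can be granular and uneven, but the Nissl channel supplies the outline independently. Somata of roughly 15 to 20 µm fit comfortably within 80 µm sections, and the usual organic dyes on the tracer tolerate the copper used for EdU detection.

She should therefore inject about 50 nanolitres of fluorescent cholera toxin B into the cerebral peduncle at P5, perfuse at P10, and take ipsilateral layer 5B neurons containing both tracer and nuclear EdU as her population, measuring their Nissl outlines throughout the labelled depth. This standard approach is very likely to deliver what she needs without additions.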